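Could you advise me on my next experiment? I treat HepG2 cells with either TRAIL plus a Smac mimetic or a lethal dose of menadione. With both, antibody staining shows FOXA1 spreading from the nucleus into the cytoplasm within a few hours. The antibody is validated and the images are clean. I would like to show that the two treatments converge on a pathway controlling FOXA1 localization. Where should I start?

Start by imaging its nuclear paralog FOXA2 under both treatments, matching cells, staining and times, including times before rupture. FOXA1 images alone cannot separate selective from nonspecific release, and your treatments could differ in this respect. For each protein, measure the cytoplasmic share of total background-subtracted signal and compare it with untreated replicates. Give each treatment its own verdict. If FOXA2 stays while FOXA1 leaves, report selectivity relative to FOXA2. If both leave, release is not specific to FOXA1. Pursue a common FOXA1-specific pathway only if both treatments prove selective.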